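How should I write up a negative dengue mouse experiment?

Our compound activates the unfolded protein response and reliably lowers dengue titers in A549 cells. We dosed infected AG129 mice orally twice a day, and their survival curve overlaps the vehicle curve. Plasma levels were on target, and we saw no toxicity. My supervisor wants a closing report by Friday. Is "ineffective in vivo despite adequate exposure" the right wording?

That wording could bury a working drug, because it blames the compound for something the mouse may be missing. AG129 mice have no type I or type II interferon receptors. A host-directed compound can depend on those signals even if you know it only as an ER stress inducer, and good exposure cannot replace them.

Before closing anything, grow bone marrow-derived macrophages from AG129 and wild-type mice. Infect them side by side, add vehicle or nontoxic drug concentrations, and measure viral RNA and infectious titer. Make sure the wild-type cells produce enough virus for a drop to show. For each genotype, calculate log10(vehicle titer / treated titer), then test the genotype-by-treatment interaction.

If only wild-type cells respond, write "unresolved in vivo" and try primary human cells next. If both respond, your negative gains credibility. If neither does, the A549 effect may be specific to cell type.

The evidence for this trap comes from one drug, and these strains also differ in background, so confirm any difference by blocking the receptors in wild-type cells.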